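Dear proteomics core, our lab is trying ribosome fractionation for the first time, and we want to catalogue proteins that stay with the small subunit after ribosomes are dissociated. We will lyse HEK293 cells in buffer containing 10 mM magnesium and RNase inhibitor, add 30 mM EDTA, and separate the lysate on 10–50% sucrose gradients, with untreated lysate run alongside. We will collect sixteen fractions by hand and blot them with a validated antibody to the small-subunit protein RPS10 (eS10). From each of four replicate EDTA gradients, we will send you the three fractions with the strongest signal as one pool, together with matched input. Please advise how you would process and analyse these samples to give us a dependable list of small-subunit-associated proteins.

Before choosing a digestion method, let's think about what will be in that pool. Incomplete dissociation seems unlikely, since 30 mM EDTA comfortably exceeds your 10 mM magnesium. RNA degradation is limited by the inhibitor, and the antibody is validated, so I believe it will find eS10. But does finding eS10 mean finding the small subunit?

EDTA does more than separate subunits. It removes magnesium that holds ribosomal RNA folded, loosening the particles and allowing some proteins to leave. I know that eS10 sits peripherally, on the beak of the small subunit, so its release is a real risk, though I cannot say it will happen. Your three strongest fractions could then contain released protein near the top of the gradient. We would identify eS10 and many plausible RNA-binding proteins, enriched over input in all four replicates, and deliver a convincing catalogue of the wrong material.

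Would the untreated gradient warn you? You expect EDTA to move the signal from monosomes and polysomes into lighter fractions, and both dissociation and release do that. Even intact subunits sediment more slowly once unfolded, so with sixteen hand-collected fractions and no RNA profile, you could easily accept the wrong peak.

So please run RNA from an aliquot of every fraction on a gel before pooling, and choose the fractions rich in 18S and poor in 28S RNA. If eS10 peaks there too, your original selection stands. If it does not, follow the 18S.

Even the correct fractions will contain unrelated complexes of similar size, and enrichment over input cannot distinguish those from bound proteins. Please therefore also send the adjacent lighter and heavier fractions as separate samples from each gradient.

We would remove sucrose by bead cleanup, digest with trypsin and use label-free quantification, retaining proteins that reproducibly peak with 18S and the bulk of the small-subunit proteins. I would be fairly confident in that as a list of candidates co-sedimenting with the EDTA-treated small subunit. Keep the fractions separate and frozen until the RNA gel is read.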